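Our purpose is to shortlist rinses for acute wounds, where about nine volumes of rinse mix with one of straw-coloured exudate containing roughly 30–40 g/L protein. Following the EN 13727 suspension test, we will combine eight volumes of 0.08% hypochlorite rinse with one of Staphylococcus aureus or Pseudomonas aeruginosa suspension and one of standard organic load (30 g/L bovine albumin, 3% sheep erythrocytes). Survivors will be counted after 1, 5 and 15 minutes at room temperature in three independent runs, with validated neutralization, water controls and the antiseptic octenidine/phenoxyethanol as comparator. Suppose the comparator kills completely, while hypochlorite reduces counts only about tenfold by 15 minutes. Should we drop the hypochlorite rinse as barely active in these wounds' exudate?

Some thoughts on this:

The colony counts should faithfully describe killing in the tube. Validated neutralization excludes continued action after sampling, water controls account for spontaneous loss, and the comparator shows that a complete kill is detectable. Room temperature is cooler than a wound, but free hypochlorite kills these bacteria within a minute or so even there. A mere tenfold reduction after fifteen minutes would therefore suggest that the oxidant had been consumed. Octenidine is not an oxidant, so its success does not test this.

The albumin level is reasonable. It is diluted to 3 g/L, while one volume of exudate in ten gives 3–4 g/L protein. The less secure assumption is that the whole load behaves like this exudate. Straw-coloured fluid contains few red cells, whereas the test mixture contains 0.3%. These add about 1 g/L haemoglobin, whose haem and side chains consume hypochlorite, as does the cells' glutathione.

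Whether that addition matters depends on how closely supply matches demand. Taken as sodium hypochlorite, 0.08% is about 11 mM, giving 8.6 mM in the test and 9.7 mM in the wound. Albumin at 3 g/L is 45 µM, and with somewhat over a hundred reactive groups per molecule it could consume roughly 5–7 mM. The red cells could take another 2–3 mM, bringing demand to about the entire supply. Exudate protein would take perhaps 5–9 mM from a larger supply. These estimates are rough, but even a few tenths of a millimole per litre of remaining free chlorine can kill rapidly, while exhaustion leaves only slower chloramines. A modest difference in load could thus change survival by several orders of magnitude.

The rinse should not be dropped on this result alone. There is a substantial risk, though no certainty, that the standard load understates its activity in these wounds. Repeat the comparison using nine volumes of rinse to one of pooled acute wound exudate, alongside the standard load, and drop it only if killing remains poor in the exudate.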